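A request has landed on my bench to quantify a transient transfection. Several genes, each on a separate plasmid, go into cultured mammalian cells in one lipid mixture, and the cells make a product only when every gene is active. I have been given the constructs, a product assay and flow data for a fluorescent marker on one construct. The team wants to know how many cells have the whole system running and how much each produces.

Both answers depend on counting the right cells, and I cannot identify those from a lone marker. Even a nonexpressing cell may hold thousands of plasmid copies, so neither premixing nor whole-cell qPCR assures me that everything is switched on. Among cells that express anything, my working expectation is that about half show a full set of three plasmids and about a third show a full set of four.

What I need above all is a separate readout for every plasmid. I will assign reporters that the cytometer can distinguish from each other and from any product fluorescence. Merging genes onto fewer plasmids is my fallback if colors are scarce.

I then need each construct transfected by itself to correct spectral overlap. For thresholds, I need fluorescence-minus-one samples, each receiving everything except the plasmid in question. After excluding dead cells and doublets, I will call a cell complete only when it passes every threshold. The team will get that percentage alongside the percentage positive for anything.

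Raising the dose is tempting, although it tends to cost viability without improving co-expression. A small pilot will compare constant total DNA with full doses of every plasmid for complete-cell yield, geometric mean fluorescence and toxicity. I will scale the real run from the complete fraction, check purity after sorting, and assay product in complete, partial and negative pools.

For the data already collected, I can offer a derived range. With n similarly behaving plasmids, I multiply the marker-positive fraction by c / [c + q(1−c)]. I use c for the complete share of expressing cells and let q, the marked share of partial cells, vary from 1/n to (n−1)/n.

My starting expectations come from just one cell line and lipid under unoptimized conditions. Better delivery might improve them, and faint reporters might hide complete cells, so I will determine c in a parallel multicolor transfection.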